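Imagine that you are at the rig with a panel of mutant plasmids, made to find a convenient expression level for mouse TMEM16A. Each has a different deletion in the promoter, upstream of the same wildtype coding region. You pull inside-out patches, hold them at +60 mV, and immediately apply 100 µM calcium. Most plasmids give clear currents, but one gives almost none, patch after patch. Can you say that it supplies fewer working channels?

Yes, you can. Think about when that reading would be unsafe. If you had altered the residues that bind calcium, channels could sit in the membrane and ignore even 10 mM calcium or strontium. You would then need whichever activator those changes spared most, and wildtype potency would be no guide. In TMEM16A, you would reach for millimolar cadmium, feeble as it is on the normal channel.

Now, where are our deletions? They are in the promoter. Every channel these plasmids make has the normal binding site, with a calcium EC50 around 1 µM. Your 100 µM is ample for all of them, so a small current means few active channels.

Carry on with calcium, then. Subtract each patch's calcium-free current from its current at 100 µM. Keep pipette sizes similar, and measure at the same short delay after excision to limit rundown. Sample several transfections, because patches vary widely, and include untransfected cells for background. Then compare the amplitudes across plasmids and pick the expression level that suits you.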